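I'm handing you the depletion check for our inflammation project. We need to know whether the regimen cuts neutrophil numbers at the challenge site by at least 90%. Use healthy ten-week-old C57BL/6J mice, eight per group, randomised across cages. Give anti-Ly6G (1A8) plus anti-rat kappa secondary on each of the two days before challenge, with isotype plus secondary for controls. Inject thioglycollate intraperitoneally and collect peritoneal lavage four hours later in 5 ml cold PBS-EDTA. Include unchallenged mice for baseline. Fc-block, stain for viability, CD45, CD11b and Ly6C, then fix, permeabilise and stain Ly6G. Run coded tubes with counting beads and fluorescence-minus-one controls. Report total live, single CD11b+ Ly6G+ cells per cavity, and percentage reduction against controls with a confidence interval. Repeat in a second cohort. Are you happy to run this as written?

The main way a depletion check can flatter itself is by hiding surviving cells. Injected 1A8 occupies surface Ly6G, so a fluorescent antibody against the same epitope may miss neutrophils that are still present. With surface staining alone, that could mimic near-complete depletion. This protocol, however, stains Ly6G after fixation and permeabilisation, exposing an intracellular pool that the injected antibody has not saturated. Coated survivors should therefore remain detectable.

Those survivors may be young cells with dimmer Ly6G, which raises the risk of losing them below the gate. Fluorescence-minus-one controls set the boundary against background rather than against bright control neutrophils. The panel also records CD11b, Ly6C and scatter, so a substantial Ly6G-negative population with intermediate Ly6C and neutrophil-like scatter would be visible in the same files. Free anti-rat secondary could in principle bind rat staining antibodies, but lavage dilution and ordinary washing should leave little, and controls receive it too.

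Incomplete killing is a real possibility, since 1A8 alone clears neutrophils rather inefficiently in C57BL/6J mice. The secondary is there to improve clearance, and two days of dosing leaves limited time for marrow rebound or an anti-rat response. If thioglycollate nevertheless draws fresh cells from the marrow, that is a true shortfall of the regimen, and sampling the challenge site will reveal it.

The readout also suits the question. Four hours falls within the strong early neutrophil influx, giving enough control cells to resolve a tenfold reduction, while unchallenged mice confirm that recruitment occurred. Counting beads avoid the distortion that percentages suffer when other populations shift. Variable lavage recovery adds noise, but has no obvious reason to favour either group.

Run it as written. The risk of falsely declaring depletion appears low, and confidence in the design is fairly high. Whether the regimen passes remains open, and the target will be convincingly met at this time point if the interval's lower limit reaches 90%.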